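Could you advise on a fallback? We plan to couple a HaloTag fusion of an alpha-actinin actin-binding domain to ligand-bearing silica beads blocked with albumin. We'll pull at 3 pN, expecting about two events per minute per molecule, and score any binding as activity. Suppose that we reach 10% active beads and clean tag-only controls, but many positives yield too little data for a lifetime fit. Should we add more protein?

Before you do, notice that you are relying on a treated surface to keep only what is chemically linked. Solids often retain unlinked material as well, and it gets counted with the rest. RNA researchers meet this with membranes meant to catch only RNA crosslinked to protein: some also hold free RNA, for unknown reasons.

Your unlinked material would be fusion lying on the albumin. It can give one event and then nothing, probably because the trap tears it away. Your 10% would then overstate the usable beads, while adding protein would risk more beads with several molecules.

Instead, make a batch without ligand, expose it to the complete fusion, and process it identically. Watch each bead for three minutes with verified filament contact, and demand two separate loaded events. At your rate, that misses under 2% of real molecules. If ligand-free beads qualify, wash better or demand more events. Report one-time binders separately, leave them in the denominator, and discard their lifetimes.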